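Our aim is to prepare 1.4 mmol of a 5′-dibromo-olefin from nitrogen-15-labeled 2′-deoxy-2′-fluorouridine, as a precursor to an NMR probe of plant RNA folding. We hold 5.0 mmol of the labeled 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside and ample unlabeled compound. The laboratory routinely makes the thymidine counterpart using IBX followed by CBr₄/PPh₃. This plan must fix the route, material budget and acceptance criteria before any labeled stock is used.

**Route.** We will install an N3 benzoyl before exposing the 5′-hydroxyl. Transferred directly to this fluorouridine, the thymidine procedure is likely to consume the label in a highly polar product that further heating or stirring cannot convert. A C3′-endo sugar may let the uracil react with the aldehyde, but the byproduct's identity is not established.

**Budget.** We expect to retain about two thirds through benzoylation and detritylation, and just over half through oxidation and olefination. Dividing 1.4 mmol by 0.35 gives a requirement of 4.0 mmol. An unlabeled pilot will test that estimate.

**Preparation and checks.**

1. Stir the tritylated compound in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine at room temperature for 3–4 hours, then work up.
2. Remove the trityl over one hour using 3% trichloroacetic acid in dichloromethane with 3 equivalents of triethylsilane. Wash with bicarbonate and purify by column.
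3. Accept the alcohol only if NMR shows loss of the imide proton and a benzoyl carbon at about 168–170 ppm.
4. Behind a shield, heat it with 2.5 equivalents of IBX in acetonitrile for two hours, with the bath at 85 °C. Chill, filter and coevaporate with dry acetonitrile.
5. Combine 2 equivalents of CBr₄ and 4 of PPh₃ in dichloromethane at 0 °C for 30 minutes. Introduce the crude aldehyde dropwise and allow two hours at room temperature.
6. Perform an aqueous workup, remove phosphine oxide by precipitation in cold ether, and chromatograph in hexane and ethyl acetate.

**Interpretation.** Identity requires a vinyl doublet around 6.25 ppm in CDCl₃ (J about 9 Hz) and a 1:2:1 bromine isotope cluster. Yield calculations will include the label and the benzoyl's additional 104 g/mol. A mostly polar pilot mixture will prompt a check for benzoyl loss before labeled work begins.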